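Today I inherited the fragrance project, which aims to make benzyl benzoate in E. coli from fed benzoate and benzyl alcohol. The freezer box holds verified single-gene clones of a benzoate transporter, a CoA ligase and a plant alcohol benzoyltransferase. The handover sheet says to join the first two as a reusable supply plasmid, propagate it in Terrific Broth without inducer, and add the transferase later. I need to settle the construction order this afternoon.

I should give the supply plasmid a working benzoyl-CoA consumer from the moment the transporter and ligase meet. It will be bigger, but probably easier to clone.

My reason is that the pair may be active during cloning. The promoter will leak a little, and Terrific Broth is full of yeast extract, a likely source of trace benzoate derivatives. E. coli cannot metabolize the resulting thioester, so its small stock of CoA could gradually become unavailable. I would be selecting for damaged inserts.

First, I will go through every map, temporary constructs included, looking for import and activation with no way to return CoA. The handover design fails that check.

Second, I need the right consumer. Our own transferase would be the natural choice, but it needs an alcohol that I cannot count on the host to supply. Biphenyl synthase uses native malonyl-CoA and releases CoA, so I will use that. Its slowness is acceptable because it only has to clear a trace. I will watch for its side product during production.

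Third, I will join the synthase to the ligase and then add the transporter to that same plasmid. If any version without a consumer fails repeatedly, I will redesign it without a larger colony screen.

Fourth, I must show that the survivors still work, because losing transport or activation would relieve the stress too. I will assay lysates for benzoyl-CoA formation. I will also run growth curves across a benzoate series, induced and uninduced, against a matched strain lacking the transporter. Stronger inhibition with the transporter would indicate uptake.

I should remember that the support here is qualitative and that CoA depletion is an inference. Tighter repression and defined medium are untested fallbacks. Trying the bare pair on both defined and rich plates would give me a cheap check on my reasoning.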